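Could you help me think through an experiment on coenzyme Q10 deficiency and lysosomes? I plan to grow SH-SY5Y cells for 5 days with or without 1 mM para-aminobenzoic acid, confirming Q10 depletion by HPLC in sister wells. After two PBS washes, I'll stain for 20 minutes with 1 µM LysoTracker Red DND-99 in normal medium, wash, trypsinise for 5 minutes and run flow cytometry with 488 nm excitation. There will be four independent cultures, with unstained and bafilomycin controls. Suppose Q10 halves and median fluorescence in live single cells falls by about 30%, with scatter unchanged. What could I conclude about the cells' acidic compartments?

Let's begin with what makes a cell bright. LysoTracker is a weak base that crosses membranes and is retained in acidic compartments. We are measuring total trapped dye, which depends on both their volume and their pH gradient. Excitation at 488 nm is inefficient for this dye, but equally so in both groups, and the unstained and bafilomycin samples show whether we have enough range.

Could we lose 30% with those compartments unchanged? We might suspect para-aminobenzoic acid itself of interfering with the dye. However, it absorbs in the ultraviolet, well away from our excitation and emission. Collisional quenching of that size would need roughly tens of millimolar, whereas we start at 1 mM and wash before staining. It is also mostly anionic at neutral pH, with an amine too weakly basic to be trapped in lysosomes. Direct interference is therefore very unlikely.

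Smaller or dying cells could also hold less dye, but live gating and unchanged scatter argue against a shift large enough to explain this result.

So, provided bafilomycin removes most of the signal, we can conclude that treatment which halves Q10 reduces dye accumulation in acidic compartments by about 30%. That is consistent with impaired acidification, a smaller acidic volume, or both, and it doesn't convert into a pH change. A ratiometric pH probe with LAMP1 imaging would separate those possibilities, and rescue with added Q10 would tie the effect to the depletion itself.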